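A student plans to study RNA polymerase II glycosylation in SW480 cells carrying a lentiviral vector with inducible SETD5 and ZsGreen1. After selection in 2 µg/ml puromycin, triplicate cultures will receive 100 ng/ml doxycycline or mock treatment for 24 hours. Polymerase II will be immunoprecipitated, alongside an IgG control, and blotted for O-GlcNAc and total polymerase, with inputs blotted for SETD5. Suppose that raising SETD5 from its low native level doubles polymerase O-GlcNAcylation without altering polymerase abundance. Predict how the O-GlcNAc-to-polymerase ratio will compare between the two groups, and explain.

In a doxycycline-inducible system, the drug binds an engineered transcriptional regulator and switches on the transgene. Puromycin selection enriches for cells carrying the vector, and ZsGreen1 provides a fluorescent marker. Both groups come from the same selected population, but the treated cells raise SETD5 above its low native level, which the input blots will confirm.

Immunoprecipitation then separates polymerase II from the many other O-GlcNAcylated proteins in the lysate. The O-GlcNAc signal at the position of its large subunit reports the modification, while the total polymerase signal reports how much was recovered. Dividing one by the other gives a relative measure of glycosylation per polymerase and corrects for uneven recovery. The IgG control shows nonspecific background.

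Only one group receives doxycycline, so could the drug or the induction itself shift this ratio? Doxycycline can inhibit mitochondrial translation and alter glucose metabolism, which supplies the sugar donor for O-GlcNAcylation. However, those effects are mainly a concern at around a microgram per millilitre and above, often over several days. This exposure is roughly ten times lower and lasts only 24 hours. The regulator and fluorescent marker also have no evident route to a large change in polymerase glycosylation. Neither is likely to mimic or mask a twofold effect.

The O-GlcNAc-to-polymerase ratio should therefore be about twice as high in the doxycycline-treated cultures as in the mock cultures, with the blots read in their linear range. Induced samples will show a stronger SETD5 input band, a similar amount of precipitated polymerase and roughly double the O-GlcNAc signal on it, while the IgG lanes should be essentially blank. The ratio doubles because its numerator doubles and its denominator stays the same.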